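Simplifying a test can remove the very thing that lets an ability show. I've been reading about mouse pups that freeze on fresh bedding instead of going to their mother, probably because the place is strange to them. Some litter from their own cage, mixed through the floor, gets them moving.

The other example concerns vessel cells, which barely connect in dense gel by itself. Wrap that gel around a brain organoid and they do form networks, as it degrades and brings them to the tissue. The mechanisms differ, but both stripped-down tests give too poor a verdict.

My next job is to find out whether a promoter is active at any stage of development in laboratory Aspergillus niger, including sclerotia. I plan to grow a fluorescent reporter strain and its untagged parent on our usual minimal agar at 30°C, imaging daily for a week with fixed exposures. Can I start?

I'm proposing to say "at any stage" after sampling one spare environment. Whatever needs an absent cue will seem not to exist. My plate is the fresh bedding, or the empty gel: it will give hyphae and conidia, but essentially no sclerotia. A promoter specific to those would be written off as silent.

So I need a second set of plates first. Triton X-100 induces this stage, although no one knows how, and I shouldn't assume it mimics a natural signal. It fails on minimal and complete media, so I must change the base too. I'll spread 25–100 conidia of each strain on malt extract agar with 1% (v/v) Triton and grow them at 30°C. On day 6 I'll confirm sclerotia at the colony margins, then compare their fluorescence between reporter and parent.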